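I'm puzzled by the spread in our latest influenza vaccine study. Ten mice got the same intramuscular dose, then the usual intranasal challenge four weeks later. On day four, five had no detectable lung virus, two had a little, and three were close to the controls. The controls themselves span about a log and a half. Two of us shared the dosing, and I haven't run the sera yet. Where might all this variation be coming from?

My best bet is uneven vaccine responses at a dose near the protective threshold, possibly made worse by injection differences. Seven of ten mice were fully or largely protected, and after a single dose, modest differences in antibody can separate clear lungs from nearly control titers. Run the sera first, ideally prechallenge samples, by HAI or microneutralization plus ELISA, and plot each mouse's titer against its lung virus, marked by operator and cage. Day four sera are still useful, though an early recall response may blur them.

If the three poorly protected mice have little or no antibody and mostly share an operator, suspect delivery. Mouse muscle is small, and a dose can easily leak or end up under the skin. Agree on one site and volume, typically 25 to 50 microliters per thigh as your protocol allows, use an insulin syringe, and pause before withdrawing. Remix the vaccine before each draw, especially if it contains alum, which settles quickly. A practice session with dye in cadavers will show where the doses land.

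If antibody is graded, tracks protection and is unrelated to operator, the dose is probably just marginal. Raise it about threefold or add a boost at three to four weeks if you need uniform protection. For comparing formulations, partial protection can be useful as it is.

If antibody is similar in all ten, look at the challenge. A log and a half in controls is somewhat wide but not unusual, and it suggests some variation in how much inoculum reached the lungs. Anesthetic depth and volume matter most, since lightly anesthetized mice swallow or sneeze out part of the dose. Have one person challenge everyone at a consistent depth, alternating between groups, and express titers per gram of lung. Retitrating retained homogenates will check for assay noise.

Next time, balance both operators across groups, record any leaks, and run the sera before challenge. Keep all ten mice in this analysis.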